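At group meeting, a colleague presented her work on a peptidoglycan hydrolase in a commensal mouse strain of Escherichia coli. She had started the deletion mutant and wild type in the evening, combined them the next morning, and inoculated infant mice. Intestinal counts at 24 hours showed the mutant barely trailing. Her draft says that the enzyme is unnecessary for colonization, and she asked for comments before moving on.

**Review:** The counts support a narrower sentence, giving the competitive index at 24 hours for stationary-phase inocula and noting that growing inocula were untested. A hydrolase mutant may be malformed while dividing and look normal by morning. If so, she dosed it when it most resembled wild type, and a disadvantage of dozens of times could shrink to almost nothing. A day in the animal is no safeguard, as division may restart only in sheltered sites.

She should begin by photographing both strains in exponential and stationary phase in her inoculum medium, measuring length, width, and branching. Steady expression of the gene would not settle the matter.

The decisive experiment is a repeat with two sets of pups, one receiving both strains in exponential phase and the other receiving both in stationary phase. Each strain's own growth curve should determine its harvest, and a drop of each inoculum should go under the microscope. Handling and viable dose must match across sets, with doses calibrated by colony counts because abnormal cells can make turbidity misleading.

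Each pup's index is its recovered mutant-to-wild-type ratio divided by the plated ratio in its own inoculum. She should test the log indices of one set directly against the other, and divide the geometric means to estimate the size of the phase effect.

Two controls will aid interpretation. Growing the same mixtures in broth will expose costs unrelated to the gut, and a short bile challenge in each phase will show whether a fragile envelope is a plausible cause.

Different indices would mean that the defect depends on inoculum phase. Two indices near one would justify saying that the enzyme contributes little in infant mice at 24 hours. She may well get that answer, because the frequency of masking is unknown and its mechanism is unproven.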